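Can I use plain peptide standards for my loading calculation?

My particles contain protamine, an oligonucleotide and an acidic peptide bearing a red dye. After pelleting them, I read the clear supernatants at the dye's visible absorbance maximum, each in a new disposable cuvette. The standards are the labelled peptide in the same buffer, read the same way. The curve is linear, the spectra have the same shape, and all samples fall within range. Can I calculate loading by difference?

A hasty loading figure can come out too low when the measurement uses reversed-phase HPLC. There, acidic peptide from protamine-free standards can stay behind and elute in the next injection, so you would spike standards and supernatants alike with protamine and check for carry-over.

Your readings each come from a new cuvette, however, so there is no shared column or injector to pass peptide along. Keep your plain standards. Read the free concentration from your curve and calculate loading (%) as 100 × (1 − free concentration / applied concentration).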